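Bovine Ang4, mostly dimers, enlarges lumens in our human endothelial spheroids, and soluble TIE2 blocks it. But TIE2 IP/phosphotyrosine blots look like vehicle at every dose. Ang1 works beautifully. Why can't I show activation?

My best bet is that your blot dilutes a real signal. Dimers cluster TIE2 poorly and may activate only a small pool at cell-cell junctions, while IP averages over all the receptor.

Treat confluent cells with 0.2 to 2 µg/mL Ang4, vehicle or Ang1 for an hour, then co-stain phospho-TIE2 (Tyr992) and total TIE2. Measure their ratio within junctions, outlined blind, across three experiments. A reproducible rise over vehicle indicates activation. Endogenous TIE2 may stain too faintly, so consider overexpression.

Also look downstream, where the signal is amplified. Serum-starve for 3 to 4 hours, stimulate, and measure phospho-AKT and FOXO1 nuclear exit at 15, 30 and 60 minutes.

Repeat these and the spheroid assay with TIE2 knockdown, since soluble TIE2 only shows that trapping Ang4 stops it working. If lumens still enlarge, consider integrins. If they need TIE2 but monolayers stay silent, stain FOXO1 in spheroids, as signaling may need longer exposure or matrix.

Also test size-exclusion fractions, because a few larger oligomers could carry the activity. Enriching those may rescue your blot.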